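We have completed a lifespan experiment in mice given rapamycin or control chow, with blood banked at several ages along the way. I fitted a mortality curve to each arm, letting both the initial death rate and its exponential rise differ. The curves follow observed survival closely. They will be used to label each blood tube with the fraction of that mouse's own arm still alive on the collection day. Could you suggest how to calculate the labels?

You can use the fits you have. For each tube, take the time t since the origin used in fitting, along with that arm's baseline a and slope b, and compute the Gompertz survival fraction:

S(t) = exp[−(a/b)(exp(bt) − 1)].

These parameters need more caution when someone uses them to declare that a drug slows aging or lowers baseline mortality. They compensate for one another, and their shares of a benefit can differ sharply in a new cohort, so that declaration requires independent replication.

Your labels describe the very animals whose deaths were fitted, at ages you observed. They also use a and b jointly, so any pair that traces the same curve gives the same label. No further cohort is needed.

If you used flexsurv, `summary(fit, type = "survival", t = collection_times)` returns the fractions and intervals for each arm when arm is coded as a factor. Keep the time units consistent, spot-check a few values against the Kaplan–Meier estimates, and join the results to your freezer inventory by arm and collection time.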